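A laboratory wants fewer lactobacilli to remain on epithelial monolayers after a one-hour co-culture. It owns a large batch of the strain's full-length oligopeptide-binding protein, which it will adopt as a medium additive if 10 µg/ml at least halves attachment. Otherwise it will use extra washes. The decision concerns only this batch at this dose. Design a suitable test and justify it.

An intact protein used as a blocker may adhere to both surfaces and tie them together. A full-length adhesin can thereby increase bacterial attachment by an order of magnitude. This misleads anyone inferring the native protein's role, who needs a fragment that binds only host cells, tested beside the whole molecule. Here, however, the net effect of the batch is itself the question. Tethered bacteria remain on the monolayer and rightly count against the additive.

A simple comparison is therefore sufficient. Incubate bacteria and cells for an hour with 10 µg/ml protein or matching buffer, wash identically, and count bacteria per cell in independent cultures. Adopt the additive if the treated-to-control ratio is reliably 0.5 or less. Otherwise reject it, whether or not bridging is responsible.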